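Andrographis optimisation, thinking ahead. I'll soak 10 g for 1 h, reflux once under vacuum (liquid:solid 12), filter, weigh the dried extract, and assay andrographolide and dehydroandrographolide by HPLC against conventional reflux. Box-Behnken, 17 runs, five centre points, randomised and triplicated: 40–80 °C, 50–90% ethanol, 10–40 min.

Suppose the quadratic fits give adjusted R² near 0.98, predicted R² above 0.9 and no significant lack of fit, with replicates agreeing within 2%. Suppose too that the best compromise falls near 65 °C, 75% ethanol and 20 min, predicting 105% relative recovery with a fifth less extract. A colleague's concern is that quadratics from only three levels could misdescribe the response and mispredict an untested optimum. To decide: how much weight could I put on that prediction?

Let's put the proposed optimum on the design in coded units: temperature is +0.25, ethanol +0.25 and time −0.33. That is close to the centre, our best-measured point. Three levels can miss a sharp bend, but it would have to occur within 5 °C, five points of ethanol and five minutes of the centre while leaving little trace elsewhere. Extraction usually varies smoothly, and the high predicted R² and absence of lack of fit against tight replicates make that unlikely.

Next we ask what the readouts respond to. HPLC measures the two lactones, while the balance weighs everything nonvolatile, so we can lose a fifth of the mass by leaving other material behind. Recovery of 105% is relative to conventional reflux, which may itself leave or degrade some product. Heat can convert andrographolide to dehydroandrographolide, but little should convert in 20 minutes at 65 °C, and we measure both separately. If there were no real recovery advantage, we would see about 100%, give or take a few points, so that small gain is less secure than the mass reduction, which is ten times the replicate scatter.

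We can put substantial weight on the prediction as a well-supported interpolation. Expect recovery comparable to or slightly above conventional reflux, in an extract roughly 30% richer, since 1.05 divided by 0.8 is about 1.3. Confirm it in triplicate at 65 °C, 75% ethanol and 20 minutes alongside conventional reflux. There is no need for a design with more levels.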